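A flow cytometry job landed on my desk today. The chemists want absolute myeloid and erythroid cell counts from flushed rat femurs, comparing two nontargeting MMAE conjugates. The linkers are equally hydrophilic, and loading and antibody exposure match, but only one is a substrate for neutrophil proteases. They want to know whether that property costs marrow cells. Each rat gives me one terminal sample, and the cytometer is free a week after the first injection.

Marrow loss soon after an MMAE conjugate seems to follow hydrophobicity, while loss from cleavage emerges over repeated doses. My cytometer cannot detect damage that has yet to develop, so that free slot risks a false negative. I will dose on days 1, 8, 15 and 22, include vehicle controls, and harvest on day 29, saving the other femur and sternum for histology. Support for this timing is slim. Blood neutrophils and reticulocytes, taken predose on days 8 and 22 and at harvest, will show me whether a gap opens gradually.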